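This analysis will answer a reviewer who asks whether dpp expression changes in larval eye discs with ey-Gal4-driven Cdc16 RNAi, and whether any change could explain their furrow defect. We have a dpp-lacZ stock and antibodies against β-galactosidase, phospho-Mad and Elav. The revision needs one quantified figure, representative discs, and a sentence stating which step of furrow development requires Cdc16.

The standard response would put dpp-lacZ into both genotypes and take expression and anatomy from the same images. That would misidentify the defect. This knockdown alone produces a furrow that advances poorly, whereas with dpp-lacZ it produces none. Reporter controls still make a furrow, so the added damage would be charged to Cdc16. The interaction is known for one combination of reporter line, RNAi line and driver, and we will check our stocks as follows.

1. Raise knockdown siblings with and without dpp-lacZ, alongside controls, at one temperature that leaves the defect room to worsen.
2. Score furrow presence and the Elav-positive fraction of the eye field. A consistent difference between siblings implicates the reporter or something inherited with it.
3. Quantify total β-galactosidase intensity and area in carriers, and phospho-Mad in noncarriers, against their respective controls. The knockdown does not detectably change these readouts, so a normal lacZ signal cannot vouch for a carrier's anatomy.

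We will answer the expression question with lacZ, supported by phospho-Mad. The morphology panel and the sentence about Cdc16's role will come from reporter-free discs.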